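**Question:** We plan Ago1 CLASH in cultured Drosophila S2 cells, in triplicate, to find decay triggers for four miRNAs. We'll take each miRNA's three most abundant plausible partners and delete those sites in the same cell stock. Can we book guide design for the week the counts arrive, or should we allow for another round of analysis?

**Best answer:** The common worry, that the test cells won't express the candidates, is covered by your using one stock throughout.

Counts do measure an intermediate, binding, and intermediates oversell when they stop tracking the outcome. That can happen in mammals, probably because degradation usually needs extensive 3′ pairing. There one would filter on pairing and conservation, rank by 3′-region energy and, given the mixed reports, check against known triggers.

In cultured fly cells, however, triggers often are the most abundant chimeras, so counts are a useful guide. Extensive 3′ pairing is also sometimes dispensable in flies, so the mammalian filters could cost you real sites. Book guide design for that week, and make your twelve deletions as planned.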